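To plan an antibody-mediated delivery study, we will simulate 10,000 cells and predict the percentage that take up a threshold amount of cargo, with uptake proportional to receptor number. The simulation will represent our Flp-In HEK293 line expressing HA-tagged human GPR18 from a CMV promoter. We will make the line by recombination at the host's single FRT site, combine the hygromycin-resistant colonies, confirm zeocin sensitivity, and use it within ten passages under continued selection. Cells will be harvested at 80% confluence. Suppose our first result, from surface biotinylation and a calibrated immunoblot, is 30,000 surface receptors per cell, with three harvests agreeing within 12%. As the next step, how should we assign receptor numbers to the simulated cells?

Your blot gives 30,000 surface receptors per cell, which is a total from a lysate divided by a cell count. The simulation asks how many individual cells cross a threshold. If that threshold required 40,000 receptors, a uniform population would give no successes, while a population split equally between zero and 60,000 would give fifty percent. Both would produce the same blot.

The agreement within 12% does not separate those cases, because it describes how repeatable the average is. Using it as the spread between cells would confuse two different kinds of variation.

Can the construction of the line justify a narrow spread anyway? Recombination at one FRT site makes the colonies essentially alike at that locus, so pooling them is reasonable. Zeocin sensitivity supports correct integration, and limited passaging and fixed confluence should restrain drift. None of those choices troubles me.

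But Flp-In was designed to make lines comparable by fixing the position and copy number of the insert. It does not fix how much protein each cell makes. CMV transcription can fluctuate or become silenced, and cells differ in size, cycle stage and delivery of receptor to the surface. Hygromycin does not prevent this, since resistance is driven by a separate promoter. A resistant cell can therefore carry little surface GPR18. I would expect a skewed distribution, perhaps with a dim subpopulation, but choosing a lognormal with a guessed width would largely be guessing your answer.

So measure the distribution before assigning numbers. Stain intact, live cells with saturating anti-HA in the cold and run flow cytometry on single cells harvested as planned, using the parental host to correct for background. Then draw your 10,000 values from that measured distribution, retaining the negative cells and scaling the linear signal so that its arithmetic mean equals 30,000. I am very sure that the blot alone cannot support your predicted percentage, and fairly sure that the spread will be much wider than 12%, though whether a distinct silent fraction exists remains to be seen.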